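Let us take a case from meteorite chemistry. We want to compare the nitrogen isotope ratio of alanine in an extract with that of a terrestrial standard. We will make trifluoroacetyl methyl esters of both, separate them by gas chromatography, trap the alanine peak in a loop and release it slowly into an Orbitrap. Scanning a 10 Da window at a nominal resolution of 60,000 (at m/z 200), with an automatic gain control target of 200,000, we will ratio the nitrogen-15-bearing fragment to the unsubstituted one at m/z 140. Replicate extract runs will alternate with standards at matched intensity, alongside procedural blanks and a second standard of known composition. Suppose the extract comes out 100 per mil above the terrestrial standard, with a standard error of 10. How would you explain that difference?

We would conclude that the extract's alanine really is enriched in nitrogen-15, with an isotope ratio about 10% above the standard's. The difference is ten standard errors, and with clean blanks it points to an extraterrestrial origin, since terrestrial biological amino acids mostly lie within roughly 20 per mil of air.

We might wonder whether the carbon-13 fragment, about twelve times more abundant and only 0.0063 Da heavier, spills into the nitrogen-15 peak. Orbitrap resolution rises at lower mass, however, reaching roughly 71,000 here. Each peak is then about 0.002 Da wide, so the two sit three widths apart. Crowded ions can pull neighbouring peaks together, but our ion target is modest, and standards at matched intensity would share any small residual bias. The second standard also checks that we recover a known difference correctly.

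We can therefore attribute the enrichment to the alanine's history. It most plausibly inherited its nitrogen from precursors, such as ammonia, that were enriched in the presolar cloud or the cold outer solar nebula.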